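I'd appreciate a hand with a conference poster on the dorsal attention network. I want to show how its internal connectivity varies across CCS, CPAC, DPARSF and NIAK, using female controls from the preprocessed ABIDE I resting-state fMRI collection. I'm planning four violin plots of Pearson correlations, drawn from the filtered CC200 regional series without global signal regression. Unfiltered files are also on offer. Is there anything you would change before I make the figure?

Draw all four violins from the unfiltered series. NIAK's "filtered" files in this part of ABIDE I are identical to its unfiltered ones and have no band-pass, whereas the other three pipelines' files are filtered. Your figure would mix two effects.

Verify this on a few participants by taking the largest absolute difference between variants, which is zero for NIAK. Then plot spectra using each site's repetition time, to tell whether those duplicates are filtered or unfiltered. Neither shows the sharp drop above 0.1 Hz expected from a 0.01–0.1 Hz filter. Confirm across your sample, and calculate the pipeline gaps before and after switching.

NIAK's connectivity stays much weaker in this release after matching. Its within-network minus between-network correlation is near zero, compared with about 0.05–0.25 elsewhere, depending on atlas. Check its region ordering and alignment next.

*"Does anybody know why it comes out that way?"*

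Both the skipped filter and the weak connectivity remain unexplained, though filtering accounts for little of that weakness. Present the unfiltered comparison, and state the NIAK gap without assigning a cause.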